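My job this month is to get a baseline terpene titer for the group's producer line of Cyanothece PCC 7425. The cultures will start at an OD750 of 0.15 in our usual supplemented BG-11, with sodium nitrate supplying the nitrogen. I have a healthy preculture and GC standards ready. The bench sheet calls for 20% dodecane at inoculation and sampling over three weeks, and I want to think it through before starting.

Putting solvent on such a thin culture deserves a moment's thought. It causes trouble when this strain is dilute and living on urea, where the early check to growth costs more product than prompt trapping saves. In that case, waiting about 72 hours helps. My flasks contain nitrate, however, and on nitrate this strain grows almost normally under 20% dodecane. I have no demonstrated reason to wait, and uncovered flasks would lose whatever terpene they made in the meantime. I will follow the sheet.

1. I will make up our nitrate BG-11 with 3.8 mM sodium carbonate, 9.5 mM sodium bicarbonate and 2.9 mM calcium chloride. The bicarbonate and calcium deserve care, because together they markedly improve growth of this calcifying strain.
2. I will inoculate three flasks at an OD750 of 0.15 and write down each culture volume.
3. I will add the dodecane immediately and keep it there throughout, incubating at 30°C under roughly 19 µmol photons/m²/s.
4. At every sampling, I will read the OD750 of the aqueous phase and measure terpene in the overlay against my standards. I will also log how much solvent I withdraw, so that the product in it stays in my total.
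5. At harvest, I will measure the solvent left and calculate titer as (overlay concentration × remaining overlay volume + product removed in earlier samples) ÷ culture volume.

I will report the mean and spread in milligrams per liter of culture, with the growth curves alongside. The concentration in the dodecane alone would overstate the titer, since the product collects in a much smaller volume than the one in which it was made. The sheet needs no changes, so I can prepare the medium today and inoculate and overlay together tomorrow.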